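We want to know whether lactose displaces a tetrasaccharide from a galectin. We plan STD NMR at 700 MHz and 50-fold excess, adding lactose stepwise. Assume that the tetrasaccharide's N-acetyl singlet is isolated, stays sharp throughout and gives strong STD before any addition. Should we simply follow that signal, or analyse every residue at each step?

Any method that needs more than binding to give a signal can overlook binding. An amino-acid-activating enzyme, for example, can work yet fail an isotope-exchange test, probably because that test needs the reverse reaction too. STD needs observable lines, and a contact residue can broaden until it gives none, probably through free–bound exchange. In an epitope study, that would force you to read broadening and STD qualitatively in place of percentages.

It may well happen to one of your galactoses, but it can't change this answer. You are asking whether the whole molecule leaves, and your singlet reports on that whichever residues make contact.

Follow the singlet. Hold protein and tetrasaccharide concentrations constant, and plot its (I_off − I_on)/I_off against lactose concentration. A progressive fall indicates displacement.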